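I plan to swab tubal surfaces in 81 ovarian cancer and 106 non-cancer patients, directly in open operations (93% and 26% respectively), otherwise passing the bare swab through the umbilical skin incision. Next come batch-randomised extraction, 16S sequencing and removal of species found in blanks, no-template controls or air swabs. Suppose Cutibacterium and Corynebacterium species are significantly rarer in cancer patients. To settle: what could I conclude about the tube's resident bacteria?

Following the swab on its way to the tube, I first reach the umbilical incision. It provides access, but it also wipes a bare swab against skin and cut follicles, where Cutibacterium and Corynebacterium live. Antisepsis neither clears those follicles nor removes bacterial DNA. About 74% of non-cancer swabs take that route, against 7% of cancer swabs. With so little biomass on the tube, one brush against the wound could supply the whole signal, and a tenfold imbalance in exposure could easily create the difference.

Next I consider the swab material, reagents and air. These add DNA too, but batch randomisation should spread reagent background evenly, and the controls sample those sources. None of the controls touches the incision, however, so patient skin species can survive the filtering.

I couldn't conclude that the tube's residents differ with cancer. The likeliest reading is extra skin contamination in the keyhole group. I would sheath the swabs and collect skin and incision-only control swabs. I would also compare open cases alone, roughly 75 cancer and 28 non-cancer patients, and compare routes within the non-cancer group. I expect the difference to follow the route and largely disappear among open cases.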